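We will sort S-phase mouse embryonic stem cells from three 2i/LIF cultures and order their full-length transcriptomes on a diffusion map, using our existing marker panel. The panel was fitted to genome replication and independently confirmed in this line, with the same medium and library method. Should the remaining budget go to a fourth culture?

Review: Replicates help only if the staging is sound, and ready-made signatures can misplace cells when carried into a new system. That is probably why Seurat's human tumor lists send most S-phase cells of this type into the fallback G1 class, with a few early ones called S and late ones G2/M. Extra cultures would merely repeat such an error.

A mismatch, however, requires a difference between where the markers were established and where they are used. This panel was tied to replication in the very line and conditions proposed, and its job is still to order cells within S-phase.

Use it as planned and fund the fourth culture. Spread each culture across library plates, and treat cultures as the biological replicates when testing expression trends.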